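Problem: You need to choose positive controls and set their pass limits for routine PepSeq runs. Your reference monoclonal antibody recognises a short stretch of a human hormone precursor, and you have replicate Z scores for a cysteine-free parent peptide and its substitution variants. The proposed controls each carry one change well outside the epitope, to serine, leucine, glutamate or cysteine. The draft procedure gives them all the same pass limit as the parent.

Action: Set each limit from that variant's own replicates, because a shared limit could fail good runs. Expect the cysteine control to read low despite its intact epitope, and do not count on dimer formation to strengthen it. The other three could read considerably higher or lower, and their amino acid identities will not tell you which. Evidence for the cysteine loss is narrow, so verify it using the median variant-to-parent Z ratio across all flanking cysteines. Replace any control that sits too close to background.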